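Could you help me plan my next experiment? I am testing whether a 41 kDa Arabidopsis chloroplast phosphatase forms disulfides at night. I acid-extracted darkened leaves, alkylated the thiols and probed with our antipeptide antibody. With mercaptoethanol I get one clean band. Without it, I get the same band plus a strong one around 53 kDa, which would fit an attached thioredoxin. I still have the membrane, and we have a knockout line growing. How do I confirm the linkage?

First find out whether that band contains your phosphatase. My leading suspect is the Rubisco large subunit (RbcL), which runs at 50–55 kDa and can pick up more nonspecific signal when unreduced. Your clean reduced lane cannot rule this out, and neither can thiol trapping. Almost any protein of this size plus a thioredoxin would land there.

Today, stain your membrane for total protein and overlay the antibody image. If the band follows the outline of RbcL, provisionally treat it as background. Compare the monomers too, since a strong new band without monomer loss points the same way.

Next comes the deciding experiment. Run equal amounts of darkened wild-type and knockout extract, each with and without reductant. If the band persists in the unreduced knockout lane, it is off-target. If it vanishes while RbcL loading stays comparable, pursue the partner. The background effect has been described for very few antibodies, and real complexes can comigrate with RbcL, so do run this test.

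Meanwhile, report the band as possible RbcL detection. Look also for a slightly faster monomer, which could indicate an internal disulfide.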